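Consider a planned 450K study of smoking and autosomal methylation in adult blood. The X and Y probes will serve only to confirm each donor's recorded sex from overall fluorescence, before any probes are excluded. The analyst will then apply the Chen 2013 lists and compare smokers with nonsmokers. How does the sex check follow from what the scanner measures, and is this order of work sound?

Each probe yields a methylated signal, M, and an unmethylated signal, U. Methylation is estimated as beta = M / (M + U + 100). A variant at or near the target site can distort this ratio, which is why polymorphic probes are excluded.

When individual X sites are to be interpreted, the exclusion list needs a look at its SNP reference and X count, because coverage varies and Chen's polymorphic list has no X entries. Here, however, the sex chromosomes contribute only overall brightness, and they do so before filtering. No list enters that calculation, so its X coverage cannot affect the answer.

The usual check follows from copy number.

1. Calculate total intensity, T = M + U, for each probe. Methylation mainly shifts signal between M and U, whereas their sum broadly tracks the amount of target DNA.
2. For each sample, let x be the median of log2(T) over X probes and y be the median over Y probes. A few probes disturbed by variants barely move a median.
3. Form d = y − x. A factor that brightens the whole sample adds equally to both logarithms and cancels.
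4. Plot d for all donors. An XX sample has two X copies and little more than background on the Y, so its d is strongly negative. An XY sample has one X and real Y signal, so its d is higher.
5. Place a cutoff in the gap between the two clusters and compare each assignment with the recorded sex. Investigate mismatches and intermediate samples, which may reflect swaps, mixtures or sex chromosome variation.
6. Set the X and Y probes aside, then normalize and filter the autosomal data for the smoking comparison.

No step interprets the methylation of an X probe. Confirm sex from the unfiltered intensities and apply the Chen lists afterward, as planned.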